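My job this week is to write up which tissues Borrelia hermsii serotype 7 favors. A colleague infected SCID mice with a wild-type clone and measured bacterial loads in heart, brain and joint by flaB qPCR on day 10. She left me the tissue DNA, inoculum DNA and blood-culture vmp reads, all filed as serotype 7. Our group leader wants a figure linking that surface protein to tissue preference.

I cannot assign those loads to serotype 7 yet. Switching continues without antibodies, most day-10 cultures are likely to be mixtures, and flaB counts every serotype. I will amplify the expression locus from each tissue, compare digests and traces with the inoculum, and deep sequence anything showing extra bands or double peaks. Mixed samples get reported as total Borrelia.

A serotype-specific claim probably needs earlier sampling. I will propose typing a time course from day 3, since the thin evidence that switching is undetectable then comes only from immunocompetent animals.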